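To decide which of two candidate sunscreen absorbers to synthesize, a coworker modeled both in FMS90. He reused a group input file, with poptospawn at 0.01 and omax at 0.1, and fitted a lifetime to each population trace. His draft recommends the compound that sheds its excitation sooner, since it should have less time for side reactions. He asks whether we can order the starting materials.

Hold the order until both lifetimes have been recomputed with omax at about 0.5. At 0.1, a child function is thrown away if, once propagated backward, it overlaps an existing function even modestly. Population can then linger in the excited state, and unequal delays in the two absorbers could reverse their ranking. Jumping to 0.9 is no cure, since omax also sets the least parent-child overlap accepted at the spawning point. Keep each compound's original initial conditions, and choose a candidate once the ranking holds from 0.4 through 0.6.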